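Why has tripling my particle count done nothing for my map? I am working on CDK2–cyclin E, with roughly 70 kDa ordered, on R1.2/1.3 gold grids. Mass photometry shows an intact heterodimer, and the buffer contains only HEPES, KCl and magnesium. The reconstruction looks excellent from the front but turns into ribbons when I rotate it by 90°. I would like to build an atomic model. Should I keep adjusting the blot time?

Your extra particles are probably all showing you the front. These little complexes can adopt an extremely strong preferred orientation, likely at the air–water interface, and blotting changes may leave it untouched. Don't count on tilt either. With one view, the sampled fraction of Fourier space is sin θ, so half is still missing at 30°.

Change what goes on the grid. Chill the complex at about 0.4 mg/mL and add the cyclin B1-like cryo-EM additive peptide to 200 µM before plunging. You want the established lysine-rich one, 21 residues long, since other basic peptides are untested. It can bring roughly 2.3 Å within reach at this low protein concentration, though it has not been widely validated and its mechanism is unproven.

Freeze with and without it, then run live 2D and 3D processing on a minimum of 500 movies apiece. Compare the angle plots and directional resolution, and rotate each map again. Book the long run once the angles fill out and the ribbons disappear. When building, watch for additive in substrate grooves.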